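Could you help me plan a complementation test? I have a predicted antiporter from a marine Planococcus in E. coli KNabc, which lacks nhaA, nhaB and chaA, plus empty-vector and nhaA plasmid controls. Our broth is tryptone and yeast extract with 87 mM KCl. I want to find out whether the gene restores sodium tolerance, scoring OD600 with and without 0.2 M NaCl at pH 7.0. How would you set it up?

Compare the candidate with the empty vector in your usual broth plus 0.2 M NaCl, keeping the KCl. That sodium level normally stops this host, so it should give you a clear answer.

Added KCl causes trouble when K⁺/H⁺ antiport is scored by rescue of alkaline growth. It lets negative controls grow at pH 8.0, and going up to pH 8.5 can stop real positives. For that question, one omits KCl, buffers at pH 8.0 and reads at 24 hours. Your selection is sodium at pH 7.0, so there is no alkaline stress for potassium to relieve, and the standard procedure applies.

1. Make broth with 10 g tryptone, 5 g yeast extract and 6.5 g KCl per litre. Prepare a second batch that also contains 11.7 g NaCl per litre. Bring both to pH 7.0 without using NaOH.
2. Grow three independent colonies of each strain in the broth without NaCl, with the plasmid's antibiotic, to an OD600 of about 1.0.
3. Inoculate both media at 1%. If the vector needs an inducer, give every strain the same amount. Keep uninoculated tubes as blanks.
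4. Shake at 37 °C and take your reading at 24 hours. Sodium-stressed cells can take around half a day to start growing even when rescued.
5. Check that all three strains grew without NaCl, and that with NaCl the nhaA strain grew while the empty vector did not. If the controls fail to separate, verify the strains and run a short NaCl concentration series.
6. If the controls pass and the candidate grows reproducibly in NaCl, report that it restores sodium tolerance. If it fails, check expression and try less NaCl before dismissing it.

To claim Na⁺/H⁺ exchange itself, follow up by testing for sodium-dependent dequenching of acridine orange in everted vesicles, with empty-vector membranes alongside.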